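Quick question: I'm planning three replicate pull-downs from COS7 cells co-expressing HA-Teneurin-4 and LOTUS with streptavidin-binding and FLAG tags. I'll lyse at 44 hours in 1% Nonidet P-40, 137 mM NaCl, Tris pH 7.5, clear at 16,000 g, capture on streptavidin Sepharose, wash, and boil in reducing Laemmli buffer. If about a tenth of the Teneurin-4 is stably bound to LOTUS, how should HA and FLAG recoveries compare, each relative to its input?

My first thought is that HA recovery should be about a tenth of FLAG recovery. The beads capture some fraction of the LOTUS, and the bound tenth of the Teneurin-4 should come along with about the same efficiency. Dividing each signal by its own input cancels differences in expression and antibody sensitivity.

What could upset that? The complex could fall apart during washing, but you're supposing stable binding, and 1% Nonidet P-40 at near-physiological salt is mild. LOTUS is membrane-anchored, so some might pellet during clearing, but that loss drops out of the calculation when the input is the cleared lysate. Boiling in reducing Laemmli buffer does break up the complex, though only after capture, and it releases both proteins into the sample you load.

So the simple expectation holds, with HA recovery roughly tenfold lower than FLAG recovery across the replicates. If you recover 50% of the input FLAG, for example, expect about 5% of the input HA.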